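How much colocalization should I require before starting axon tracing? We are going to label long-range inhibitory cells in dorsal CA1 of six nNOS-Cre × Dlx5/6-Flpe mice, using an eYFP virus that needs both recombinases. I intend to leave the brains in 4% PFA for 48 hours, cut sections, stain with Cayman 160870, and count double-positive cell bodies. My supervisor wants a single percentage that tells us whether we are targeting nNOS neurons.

**Best answer:** The 48 hours in 4% PFA is what stands out. After that treatment, only around a third of these labeled somata stain for nNOS, so a specific label looks badly targeted. Change the fixation before you choose a threshold.

Drop-fix in 1% PFA for less than 24 hours, cut at 50 µm, and use your antibody at 1:1000. Overlap should roughly double, to around three quarters. Whether the concentration or the duration does the damage is unsettled, but this recipe reduces both.

Next, look along the dendrites of cells with negative somata, since some carry their stain only there. Check that the signal lies inside the eYFP-filled process. Neighboring pyramidal cells make unreliable negative controls, as they also appear to stain after light fixation.

The added staining isn't proven to be all specific, so include a no-primary control and, if available, nNOS-knockout sections. Test leak directly by injecting mice that lack Cre or Flpe, which should show no eYFP. Give your supervisor the percentage from lightly fixed tissue, with dendrite-only cells listed beside it.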